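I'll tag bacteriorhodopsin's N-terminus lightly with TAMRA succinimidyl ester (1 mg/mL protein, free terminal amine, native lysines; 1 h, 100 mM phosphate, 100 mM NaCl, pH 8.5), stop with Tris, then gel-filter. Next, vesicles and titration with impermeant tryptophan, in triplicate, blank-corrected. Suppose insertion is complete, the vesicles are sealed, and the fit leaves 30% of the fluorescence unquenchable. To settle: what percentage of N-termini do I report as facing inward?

Reading 30% protected as 30% inward requires the dye to be on the N-terminus, or at least on that face of the protein. Will it be? Succinimidyl esters react with lysines too. The terminal amine has the advantage of a lower pKa, but at pH 8.5 lysines compete well, and there are six besides the one holding retinal. Labelling lightly reduces the dyes per protein without making the reaction selective, and gel filtration removes only free dye.

Most of those lysines lie toward the cytoplasmic face, opposite the N-terminus, so dye on them reports orientation backwards. If x is the fraction of N-termini facing inward and f is the share of fluorescence from the opposite face, the protected fraction is x(1 − f) + (1 − x)f.

A protected fraction of 30% then means 30% inward if f is zero, 17% if f is 0.2, and none if f is 0.3. If lysine labelling dominates and f is 0.8, it means 83%. Even the direction of the bias is open, and triplicates cannot settle it.

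I need a known dye position, ideally a single engineered cysteine near the N-terminus labelled with a maleimide. Labelling near pH 6.5 to 7 would favour the terminus, but would need confirming by peptide mapping.

I cannot report a percentage of inward N-termini from this preparation, only that 30% of the TAMRA fluorescence is inaccessible to tryptophan.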